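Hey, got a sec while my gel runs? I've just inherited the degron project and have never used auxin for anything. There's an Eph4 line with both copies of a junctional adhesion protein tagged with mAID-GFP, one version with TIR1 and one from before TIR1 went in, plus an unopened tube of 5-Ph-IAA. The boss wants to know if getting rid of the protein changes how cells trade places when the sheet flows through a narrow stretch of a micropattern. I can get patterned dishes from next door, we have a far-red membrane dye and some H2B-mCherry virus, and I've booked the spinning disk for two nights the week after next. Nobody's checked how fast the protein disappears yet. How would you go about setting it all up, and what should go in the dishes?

I'd measure degradation first, then image uniform and mixed sheets. Mixtures matter because cells may trade places normally when they all lack the protein, yet stall or sort beside neighbors that still have it.

1. Check which TIR1 you have. 5-Ph-IAA is meant for F74G or F74A, while wild-type TIR1 takes about 500 µM ordinary IAA. Make a 10 mM 5-Ph-IAA stock in DMSO, freeze aliquots in the dark and use 1 µM.

2. Transduce some of each line with H2B-mCherry now, keeping unlabeled stocks, so you can tell them apart in mixtures.

3. This week, follow junctional GFP in confluent cells at 0, 0.5, 1, 2, 4, 6 and 24 hours, and confirm by western. Junctional pools can take hours to clear. Compare the untreated lines for leaky degradation too.

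4. Next week, rehearse on spare patterns to check flow and overnight dye tolerance. Start with a neck about five to ten cells wide, seeded to reach confluence the day before imaging.

5. For the real runs, plate TIR1 cells alone, parental cells alone and a 1:1 mix with one partner labeled, each with 5-Ph-IAA or matched DMSO. Ask next door about multiwell formats. If space is tight, drop parental plus DMSO first.

6. Record an hour of baseline, add drug in warm medium, then image three or four necks per condition every 5 minutes for 12 to 16 hours at 37°C with CO2. Take GFP only hourly. If depletion takes more than about three hours, pretreat instead.

7. Repeat everything on night two, swapping which line carries the label.

Score exchanges per cell passing through the neck, time spent at four-cell vertices and flow speed, since slower flow alone means fewer exchanges per hour. In mixtures, group attempted exchanges by whether the depleted cells are losing contact, gaining contact or surrounding the four, since pooling can hide an effect at one position.

Membrane dyes often end up inside cells overnight, and your GFP outlines will vanish, so if the rehearsal looks poor, label all nuclei in the uniform sheets and estimate neighbors from those.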